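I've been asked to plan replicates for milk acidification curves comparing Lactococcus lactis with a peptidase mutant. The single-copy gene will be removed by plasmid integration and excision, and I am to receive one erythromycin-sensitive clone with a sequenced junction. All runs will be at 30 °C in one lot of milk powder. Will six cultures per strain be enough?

Variation between milk batches is the obvious concern, but a single lot takes care of that.

What bothers me is that every replicate descends from one clone, inspected at one site. A site-specific check leaves the rest of a genome unseen, and replication faithfully repeats whatever it missed. If this clone expressed the peptidase from another location, I could get six tight, nearly parental curves and confidently call the enzyme dispensable.

Displaced copies can arise during pMAD deletion in Bacillus subtilis, despite a single-copy parent, a correct junction and vector loss. The cause is unknown, and I can only suspect the same in Lactococcus.

So I'll request three independent, purified clones, and first run a PCR with both primers inside the deleted segment. Controls will be parental DNA, no template, and an unrelated locus from each clone. Positives get restreaked, retested on fresh DNA, and dropped if still positive. Only clones with a properly controlled blank go into the pilot that will set my replicate number.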